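Seeing one mutation in every winner from a mutagenised gene library, a hasty reader calls it beneficial. Yet the winners may all descend from a stray template variant that became common before selection, possibly through an amplification bottleneck. Sequencing unselected clones shows whether it was there all along.

Likewise, antibodies from several suppliers can stain the same wrong band on a protein blot, probably because they recognise overlapping regions and share a cross-reaction. Verified removal of the target is more telling, since the true band must fade. In both cases, seemingly separate witnesses have one source of error.

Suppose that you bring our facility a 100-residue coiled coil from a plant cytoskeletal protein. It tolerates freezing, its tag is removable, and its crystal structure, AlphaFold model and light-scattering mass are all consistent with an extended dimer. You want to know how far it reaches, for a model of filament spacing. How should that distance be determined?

Your two structures may be related in their errors, as the winners and the antibodies are. Helices can pack in several ways of similar energy, which is probably why prediction and crystallisation can settle on the same arrangement when solution favours another. The mass cannot arbitrate, because it is unchanged if each chain doubles back. We cannot say that your plant protein does this, and the evidence on frequency is thin, but you would risk overstating its reach by up to twofold.

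Before treating the agreement as a solution structure, exclude a short four-helix dimer. Here the counterpart of the unselected clones or the depleted sample is a direct measurement of shape, so book size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS). Bring wild-type protein, check its mass over a tenfold concentration range, and choose a loading at which one species dominates. We will derive length from the distance distribution and fit the cross-sectional radius. Extended helices should give about 150 Å and 8–9 Å, while paired hairpins should give roughly 75 Å and 10–14 Å. Take your distance from a complete model that matches mass, length, thickness and the full scattering curve.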